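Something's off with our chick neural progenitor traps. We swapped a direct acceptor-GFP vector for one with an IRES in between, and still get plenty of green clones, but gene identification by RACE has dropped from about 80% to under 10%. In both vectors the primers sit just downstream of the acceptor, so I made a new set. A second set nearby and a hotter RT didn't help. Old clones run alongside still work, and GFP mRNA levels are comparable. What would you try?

I'd move the RACE primers into GFP. My best bet is that most of the new transcripts lack your primer sites, because the host exon splices to a cryptic acceptor within the IRES region. That could preserve GFP expression while defeating both neighbouring primer sets.

Take six failed clones and an old positive. Prime RT about 200 bases into GFP, nest near its start, allow two to three minutes of extension, and sequence the products, including short ones. Alongside, compare your current primer region with GFP by RT-qPCR on DNase-treated, random-primed samples, using plasmid to correct for efficiency.

Host exons joined partway into the IRES or near GFP confirm cryptic splicing. GFP primers will then identify your existing clones, and you can remove that acceptor in the next vector.

Transcripts starting inside the vector suggest the next possibility, cryptic promoter activity, meaning some green clones may not be true traps. RT stops can look similar, so confirm with cap-dependent RACE. If confirmed, return to the direct vector or use 2A in all three frames.

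If the primer region is as abundant as GFP, suspect IRES structure hindering PCR, which a hotter RT wouldn't fix, and try 1 M betaine with a GC-tolerant polymerase. Splinkerette PCR on genomic DNA is the fallback for mapping the clones.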